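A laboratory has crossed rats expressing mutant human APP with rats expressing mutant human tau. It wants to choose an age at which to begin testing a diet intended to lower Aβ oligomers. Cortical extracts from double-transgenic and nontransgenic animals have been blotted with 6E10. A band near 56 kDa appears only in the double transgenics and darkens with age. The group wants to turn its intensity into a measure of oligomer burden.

Start with what can produce signal at that position:

Signal = background + APP-dependent material + tau-dependent material.

Nontransgenic rats supply only the first term. Comparing against them leaves the other two combined, and both can rise with age. The last term cannot be assumed to be zero, because brain from mice with mutant human tau and no human APP can give a 6E10 band near 55 kDa. Cross-reaction with tau is the proposed cause, but the evidence is thin and does not establish that rats behave alike. If they do, the entire supposed oligomer band could be something else.

The necessary control is therefore an animal that keeps human tau and lacks human APP.

1. Run tau-only littermates beside the double transgenics, matching age, region and extraction.
2. Include APP-only and wild-type littermates, along with synthetic Aβ.
3. Probe a duplicate, including the tau-only lysate, with secondary alone, since IgG heavy chain runs near 50 kDa.
4. Probe another for total human tau. A blank tau-only lane is reassuring only if it holds at least as much tau as the experimental lanes.
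5. Treat any band in the tau-only lane as something other than human Aβ. Suspect cross-reaction if it needs the primary antibody, is absent from wild-type and comigrates with tau.
6. Exclude the matching experimental band from Aβ totals until it is identified. Do not subtract the control signal, because the tau term need not be equal across genotypes.
7. Compare tau immunodepletion with mock depletion, and test whether Aβ40 or Aβ42 end-specific antibodies recover the band.

Even a band confined to APP-expressing rats must be distinguished from APP fragments. Choose the starting age for the diet from signals that have passed these checks.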